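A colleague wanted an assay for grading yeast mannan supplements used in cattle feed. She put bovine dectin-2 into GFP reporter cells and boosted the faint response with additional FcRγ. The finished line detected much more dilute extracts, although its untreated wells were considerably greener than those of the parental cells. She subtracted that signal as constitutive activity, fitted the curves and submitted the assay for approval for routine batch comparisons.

Grow the reporter with a competing sugar before accepting that subtraction. The cells carry high-mannose glycans of their own, and with additional FcRγ, the blank is probably already responding to them.

Keep parallel cultures in 25 mM mannose, 25 mM galactose and plain medium for about 48 hours so that accumulated GFP can decay. Continue through a 16-hour mock stimulation, then measure by flow cytometry. Free mannose occupies the receptor without clustering it, so a fall with mannose alone supports recognition of culture glycans. Confirm that an unrelated pathway is unaffected, and include receptor-only and adaptor-only cells. Leftover fluorescence is not necessarily constitutive, since competition may be incomplete. This behavior cannot be assumed across species, which is another reason to test the bovine receptor directly.

Approval should also depend on how well the line separates doses. Detecting dilute extract is of little use for grading if added noise makes different batches look alike. Estimate channel capacity, the maximum mutual information between dose and single-cell GFP, with and without additional FcRγ, correcting for sample size. Favor the line that carries more information.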